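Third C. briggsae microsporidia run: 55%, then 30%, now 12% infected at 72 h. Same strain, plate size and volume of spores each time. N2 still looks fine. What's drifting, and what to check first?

The likeliest drift is falling spore potency. N2 can hide this if the dose is high enough to saturate it, while a less susceptible C. briggsae shows the decline. Check first whether the runs shared a tube that was refrozen or kept in the fridge, or came from different preps, and how long the spores had been stored.

- If the spores are weakening, switch to single-use aliquots at minus 80 °C. Even these may lose infectivity for a marginal host, though how fast is unknown. Mix well and dose by spore count, since equal volumes need not mean equal doses.
- The C. briggsae culture may have changed through starvation, contamination or staging. Use bleached, synchronised L1s from stock that has been well fed for three generations and never exposed, because infected parents can produce more resistant offspring.
- Exposure may be falling as lawns thicken or worm numbers rise. Fix both, and spread the spores evenly with the food.

To separate these, test the current spores against an untouched aliquot on both species, at the usual dose, a fifth and a twenty-fifth. Score about 100 worms per condition by FISH at 24 h, before secondary spread or progeny confuse the counts, and keep a 72 h plate for comparison.

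If the untouched aliquot does better, replace the working stock. If only C. briggsae stays low with both, thaw it afresh and also try spores purified that day, since both aliquots may have weakened in storage. If only fresh spores restore infection, use them for this host. If both species infect poorly, make and titrate a new spore prep.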